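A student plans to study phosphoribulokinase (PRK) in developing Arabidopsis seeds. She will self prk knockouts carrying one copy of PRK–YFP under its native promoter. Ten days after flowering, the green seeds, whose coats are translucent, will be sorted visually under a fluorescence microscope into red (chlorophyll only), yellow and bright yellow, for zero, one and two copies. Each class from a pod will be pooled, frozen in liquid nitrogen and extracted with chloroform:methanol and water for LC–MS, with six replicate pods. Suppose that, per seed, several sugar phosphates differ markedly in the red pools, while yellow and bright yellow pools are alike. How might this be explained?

PRK converts ribulose 5-phosphate to ribulose 1,5-bisphosphate, which lets Rubisco in green embryos refix respiratory carbon dioxide. Without it, the product should fall, while pentose phosphates and connected intermediates tend to accumulate or redistribute. Seeds from one pod share their age, maternal supply and coat genotype, so differences between pools point to the offspring's genotype.

Sorting by eye could misplace some seeds. However, the red class depends on the presence or absence of embryo YFP, seen through a translucent coat against a shared chlorophyll background. Mistakes there would mix the classes and shrink a difference, so they would not explain a marked one. Separating one copy from two is harder, and mixing could hide a small dosage effect, but both classes contain PRK and the main contrast is unaffected. Their similarity is also expected, because halving PRK usually has little effect on flux.

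The best explanation is that red seeds lack embryonic PRK and cannot supply Rubisco with its substrate, which disturbs their sugar phosphates, while one transgene copy appears sufficient to restore the pathway.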